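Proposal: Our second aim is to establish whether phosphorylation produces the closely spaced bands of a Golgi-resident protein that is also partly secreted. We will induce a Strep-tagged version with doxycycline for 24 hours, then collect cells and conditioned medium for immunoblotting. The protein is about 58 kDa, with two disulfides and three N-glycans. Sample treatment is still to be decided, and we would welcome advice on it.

Review: You will be reading a slight difference in mobility on a protein that is already heavily decorated with something else. In that circumstance, an attempt to remove the group of interest can appear to do nothing. The other decoration may obscure the change, or the group may be out of reach until the protein is stripped or unfolded.

The three N-glycans could thus make a standard phosphatase digest look negative, even beside a control proving the enzyme active, and this aim would end by wrongly excluding phosphorylation.

Build the experiment around dephosphorylating the deglycosylated protein. Bands that remain distinct with phosphatase alone and PNGase F alone can unite when both are used. The evidence is narrow, but sufficient to make a negative single digest inconclusive.

Divide the lysate four ways, for mock, each enzyme, and both, and do likewise with the medium. Keep the handling identical, with protease inhibitors present and phosphatase inhibitors absent. Denature and reduce, add nonionic detergent to counter the SDS, deglycosylate, and finish with phosphatase and its cofactors. On a gel suited to the smaller products, follow each pair's gap separately, comparing PNGase F alone against both enzymes. Attribute a gap provisionally to phosphorylation if it closes, the merged band keeps about the combined signal, and inactivated phosphatase leaves it open.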